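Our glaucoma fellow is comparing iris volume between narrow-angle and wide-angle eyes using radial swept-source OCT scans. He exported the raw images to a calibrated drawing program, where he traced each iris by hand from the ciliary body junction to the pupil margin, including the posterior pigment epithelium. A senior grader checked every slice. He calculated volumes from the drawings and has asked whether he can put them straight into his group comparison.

Yes, he can. Iris volumes tend to run about 3-3.5 µL low when software chooses the boundaries, because it loses the dim root and confuses the pupil edge with the lens. Here a person drew the whole iris, including both of those regions, and another person verified it. No automatic outline entered the calculation, so adding an allowance for clipped tissue would count that tissue twice. He should compare the groups using the volumes as they stand and describe the tracing in his methods.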